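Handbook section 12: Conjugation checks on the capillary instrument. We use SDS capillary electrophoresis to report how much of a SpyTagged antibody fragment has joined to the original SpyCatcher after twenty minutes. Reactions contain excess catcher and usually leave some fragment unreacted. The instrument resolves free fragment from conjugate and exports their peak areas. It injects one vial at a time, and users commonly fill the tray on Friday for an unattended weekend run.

1. Prepare the instrument first, and stagger reactions to match injection slots. Coupling may continue in heated SDS samples, possibly through SpyCatcher refolding, so a long queue could inflate later results.
2. At twenty minutes, add SDS buffer, heat at 95 °C for five minutes, cool briefly, and inject immediately. Separation keeps the partners apart, whereas reheating cannot break bonds formed while waiting.
3. Calculate coupling as 1 − U/U0, using free fragment peak areas from the sample (U) and an equally loaded unreacted reference (U0). Clean peaks cannot tell you when conjugate formed.
4. Before using a queue, split an incomplete reaction and inject it fresh and after the longest tray wait. The evidence is limited and comes from gel samples, and the effects of time and temperature are unknown.
5. Also combine separately denatured partners and inject them at both times, since any conjugate must have formed after denaturation. Allow queuing only if this conjugate is negligible and the split aliquots agree within replicate variation.
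6. Report unvalidated queued results as upper bounds and repeat them, because the error is upward.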